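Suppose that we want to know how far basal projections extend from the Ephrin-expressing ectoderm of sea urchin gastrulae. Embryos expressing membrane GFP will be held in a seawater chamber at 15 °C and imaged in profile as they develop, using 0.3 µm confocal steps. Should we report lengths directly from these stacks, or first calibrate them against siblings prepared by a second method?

Dimensions taken from just one preparation invite caution, since crosslinkers and solvents can shrink or destroy soft structures. These projections, called cytonemes, are a known example. They carry most Ephrin signal, and both methanol and routine formaldehyde lose them while leaving well-stained ectoderm. Antibody work on them therefore calls for 20 minutes in formaldehyde buffered with PIPES, EGTA and magnesium.

The damage occurs during fixation, however, and these embryos are developing in seawater as they are imaged. They meet no crosslinker or solvent, and their label needs no staining. Such living specimens are the reference against which a fixative would be judged. Trace each projection from the basal surface to its tip and report the lengths directly, without a second preparation.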